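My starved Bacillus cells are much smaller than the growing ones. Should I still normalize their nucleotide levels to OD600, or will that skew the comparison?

Yes, I'd keep OD600, with a one-time check. It tracks biomass much better than cell number, so it already compensates for much of the size difference. Normalizing per cell would skew things more, because a cell with half the volume appears depleted even at the same nucleotide concentration.

Biomass per OD can still shift with starvation, so I'd do the following:

1. Read OD at harvest, diluting to below about 0.4 in the same medium. Read promptly, since Bacillus can lyse when left without aeration.
2. Measure total protein or dry weight per OD in three cultures per condition. If the conditions agree within about 10 to 15%, carry on with OD. Otherwise, apply a correction for each.
3. Look at the starved cells by phase contrast. Spores and debris add turbidity while contributing little nucleotide triphosphate, so sample earlier if they are common.
4. Report ratios within each extract too, such as GTP/ATP, which need no normalization. Keep the individual amounts alongside, because ATP can also change.

If you need intracellular concentrations, divide by total cell volume, calculated from microscope counts and the dimensions of about 100 cells per condition. Use a membrane stain, because chains in growing cultures can pass for single long cells.

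A severalfold change is unlikely to be an OD artifact, but a 20 to 30% difference could be.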